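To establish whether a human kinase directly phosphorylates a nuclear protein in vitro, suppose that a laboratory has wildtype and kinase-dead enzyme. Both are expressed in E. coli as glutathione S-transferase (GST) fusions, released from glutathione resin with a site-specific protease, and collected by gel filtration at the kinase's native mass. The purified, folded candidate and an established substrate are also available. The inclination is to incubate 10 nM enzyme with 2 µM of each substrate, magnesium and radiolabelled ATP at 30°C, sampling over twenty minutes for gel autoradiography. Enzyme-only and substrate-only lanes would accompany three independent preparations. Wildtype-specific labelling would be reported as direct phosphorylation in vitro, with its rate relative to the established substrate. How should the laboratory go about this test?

A labelled band shows direct phosphorylation only if nothing else in the tube could have transferred the phosphate, so my first concern is a contaminating enzyme. E. coli contains no human partner kinases to carry through purification, and a bacterial contaminant that survived affinity capture, protease release and gel filtration should also appear in the kinase-dead preparation. Activity arriving with the candidate would show in the substrate-only lane. A contaminant is very unlikely to produce wildtype-specific labelling across three preparations.

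Could the band be the kinase labelling itself? That would also be wildtype-specific, and the proteins might migrate together. But the enzyme-only lane reveals the position and strength of that signal. Even five phosphates per kinase would amount to 50 nM, whereas labelling a tenth of the candidate once gives 200 nM, so appreciable transfer should be distinguishable.

Next I wonder whether the conditions could force an artificial reaction. GST dimerizes and can alter a fused kinase's activity, but it has been removed, and collecting at native mass excludes aggregates. The candidate is folded, so normally buried sites should stay buried. With 10 nM enzyme and 2 µM substrate, there are two hundred substrate molecules per kinase, far from the enzyme-rich conditions that encourage indiscriminate labelling. Whether the proteins meet in cells lies outside the claim.

That leaves the rates. A bacterially expressed kinase might lack an activating modification, but the established substrate would expose an inactive enzyme. A fast one, turning over ten times a minute, would consume 100 nM substrate each minute and bend the curve well within twenty minutes. The time course would show that, and the early points would supply the slope. Equal substrate concentrations make the relative rate meaningful under these conditions.

I am confident that the design supports the intended claim. The laboratory should go ahead as planned, reporting wildtype-specific labelling as direct phosphorylation in vitro, with its rate relative to the established substrate.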